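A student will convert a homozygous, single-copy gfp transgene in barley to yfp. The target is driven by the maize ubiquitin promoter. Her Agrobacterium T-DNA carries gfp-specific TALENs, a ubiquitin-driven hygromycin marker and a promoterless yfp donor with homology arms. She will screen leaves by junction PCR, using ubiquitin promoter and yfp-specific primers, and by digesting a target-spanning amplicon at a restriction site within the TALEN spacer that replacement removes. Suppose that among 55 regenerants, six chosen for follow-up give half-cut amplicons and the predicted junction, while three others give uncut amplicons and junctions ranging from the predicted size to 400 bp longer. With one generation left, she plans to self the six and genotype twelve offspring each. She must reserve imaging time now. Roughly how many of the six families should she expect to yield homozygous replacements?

If the six were uniformly heterozygous for a replacement, twelve offspring would include a homozygote about 97% of the time, and nearly every family would deliver. So small families are not the problem. What matters is whether the assays establish that genotype.

A barley cell whose gfp has just been cut will usually rejoin the ends, and only rarely copy a donor. A small indel in the spacer destroys the restriction site just as replacement does. Half cutting therefore fits one indel allele, or a mixture of mutated and intact cells, and says little about yfp.

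Does the predicted junction rescue the interpretation? Direct amplification from the T-DNA's ubiquitin promoter would probably give the wrong size or nothing, so I can set that aside. But the polymerase meets both ubiquitin-gfp and the nearly identical yfp donor in the same tube. A strand begun at the promoter and left unfinished can anneal to the donor and be completed, creating exactly the predicted product. Even a real junction could come from a few leaf cells, since endpoint PCR readily detects rare templates. The two assays need not be reporting the same molecules.

The other three plants offer no reassurance. Their uncut amplicons suggest efficient cutting, while the longer junctions suggest imprecise repair or rearranged donor copies. If several sizes occur within one plant, that also points toward mosaicism. Nor do the numbers help, because six precise, heritable replacements among 55 regenerants would be remarkably high for barley with an ordinary T-DNA donor.

To reach the seed, a replacement must be present in the lineages that make flowers, and a homozygote needs it in both egg and pollen. A leaf sector contributes nothing, and fresh events in the offspring are unlikely to convert both alleles. The likeliest inheritance is indels and intact gfp, although these data cannot exclude a true replacement.

She should expect about zero of the six families, with one as a lucky outcome, and I am fairly confident of that. I would hold off on reserving imaging unless sequencing the existing target amplicons, with primers outside the donor arms, shows precise yfp in something approaching half of a plant's reads.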